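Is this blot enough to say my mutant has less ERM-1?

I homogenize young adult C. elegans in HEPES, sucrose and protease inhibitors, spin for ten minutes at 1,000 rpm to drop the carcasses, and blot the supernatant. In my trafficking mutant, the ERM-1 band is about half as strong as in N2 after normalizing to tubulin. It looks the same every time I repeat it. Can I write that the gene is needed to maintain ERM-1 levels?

Not yet, because the missing half could be with the carcasses. Your buffer lacks detergent, and even 1,000 rpm can bring down plenty of membrane with its attached proteins. A mutant that sends more ERM-1 into that pellet will give a weak band on every repeat, with perfectly normal tubulin.

First, boil about 100 adults per strain in 60 µl of SDS lysis and sample buffer. Skip the spin and load about 25 worms' worth per lane. That gives you the total.

Then repeat your homogenization, equally thoroughly for both strains, saving some input. After spinning, make the pellet up to the volume of its supernatant, boil both in sample buffer, and load equal volumes rather than equal micrograms. The pelleted share is p = P/(P + S), where P and S are the two band signals. Their sum should roughly match the equivalent input.

If the total falls, you can claim less ERM-1. If the total holds and p rises, the protein has redistributed. You may also find both.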